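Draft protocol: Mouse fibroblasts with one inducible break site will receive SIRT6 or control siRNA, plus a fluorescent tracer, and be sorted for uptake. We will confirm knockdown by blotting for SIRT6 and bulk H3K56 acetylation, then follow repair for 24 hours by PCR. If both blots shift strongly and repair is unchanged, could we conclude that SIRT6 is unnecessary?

Comments: Untransfected bystanders often mask an effect, but your sorting addresses that. What remains is that a cell-wide decrease stands in for absence at one location. Processes that need very little can carry on with what is left. Cells with disabled ORAI channels, for example, keep producing calcium spikes, probably on influx too slight to register.

Leftover SIRT6 could be that influx for your break, hiding a requirement. Its relative SIRT1 can still reach a break after a convincing knockdown. For SIRT6 this needs checking, so withhold the conclusion until you have done the following.

1. Measure SIRT6 and H3K56ac beside the cut by ChIP, with IgG and total histone controls.
2. Sample before cutting and throughout repair, including late times that would catch delayed arrival.
3. Call SIRT6 unnecessary only if repair is normal while occupancy stays near background and the mark stays high. Otherwise, repeat with a knockout or degron.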